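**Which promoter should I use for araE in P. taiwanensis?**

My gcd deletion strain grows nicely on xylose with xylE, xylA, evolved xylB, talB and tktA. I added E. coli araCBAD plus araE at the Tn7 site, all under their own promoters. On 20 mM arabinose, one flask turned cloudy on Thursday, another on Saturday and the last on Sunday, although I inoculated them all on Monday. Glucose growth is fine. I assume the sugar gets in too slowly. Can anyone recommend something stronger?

**Best answer**

Try removing araE before you boost anything. With your XylE-containing module, araCBAD is enough for good arabinose growth, and even one copy of araE under its own promoter can hurt. Nobody has pinned down whether the sugar then enters through XylE or a native transporter.

Slow uptake should slow all your flasks similarly. Takeoffs days apart suggest that each flask waited for a mutant, and glucose would not reveal trouble that appears upon induction.

Go back to the unevolved xylose strain and insert just araC and araBAD with their divergent promoter region. Leave out the araE promoter too. Meanwhile, streak all three cloudy flasks, retest colonies on arabinose, and sequence the cassettes of the quick starters. Independent stops or frameshifts in araE would point to that gene.

Other labs have had mixed results, so run the comparison yourself for up to a week. Measure lag and the slope of ln(OD) against time separately. If the clean rebuild matches your quick isolates on both, use it.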